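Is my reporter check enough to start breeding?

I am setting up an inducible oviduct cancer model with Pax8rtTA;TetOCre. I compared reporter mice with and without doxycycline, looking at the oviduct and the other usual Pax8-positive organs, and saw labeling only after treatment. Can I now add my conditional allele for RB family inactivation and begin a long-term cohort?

Check one more organ first. This line recombines in thymic epithelium without any doxycycline, even when the oviduct stays unlabeled. Disabling the RB family there can grow a thymus large enough to suffocate the mouse. Always sample where your allele could be harmful, in addition to where the promoter is active.

Cut thymus sections, especially from never-treated reporters, and score the percentage of keratin-positive cells carrying label. Reports are sparse, so your colony's result matters. If it is positive, test the actual genotype for thymic enlargement, treated and untreated, before committing a cohort.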